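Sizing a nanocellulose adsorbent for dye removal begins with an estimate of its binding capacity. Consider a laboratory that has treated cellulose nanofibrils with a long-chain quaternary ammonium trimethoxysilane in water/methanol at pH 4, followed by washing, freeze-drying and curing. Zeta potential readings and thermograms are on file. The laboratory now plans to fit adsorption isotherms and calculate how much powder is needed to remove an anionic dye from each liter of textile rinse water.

An isotherm for this powder may describe bare cellulose. Silane applied at pH 4 can be lost almost entirely in a wash that precedes curing, probably because it has scarcely condensed. Before fitting capacities, require a positive zeta potential after ethanol washing. Failing that, repeat the treatment near pH 8 for about 24 hours at ambient temperature, finish the powder as before, and retest it, since these conditions are established for only one silane and fibril type. Measure capacity on the redispersed product, because the accompanying aggregates may limit access to binding sites.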